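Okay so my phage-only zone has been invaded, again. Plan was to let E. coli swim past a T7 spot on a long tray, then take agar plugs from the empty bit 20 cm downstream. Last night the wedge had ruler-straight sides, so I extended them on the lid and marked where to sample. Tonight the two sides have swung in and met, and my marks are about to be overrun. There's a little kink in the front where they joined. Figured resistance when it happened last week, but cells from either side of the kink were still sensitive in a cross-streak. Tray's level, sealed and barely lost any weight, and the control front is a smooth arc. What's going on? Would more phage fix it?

Most likely chemotaxis is closing the gap. Where T7 kills cells, attractant goes unconsumed, which draws both flanks inward until they meet at your kink. That needs no resistance, and early straight sides needn't stay straight. The infection probably still rides in the kink, so look for a thin clear trail behind it.

More phage in the same spot is unlikely to keep the wedge open. A wider stripe across the path may buy more distance, and a full-width stripe is the fallback if you don't need cells passing.

Tonight, take your plugs if the marks are still clear, plus some at the kink and back along the wedge, and titre them. Plenty of phage at the advancing kink means the infection is keeping up, while little suggests it fell behind. Agar that cells never reached may hold no phage, so next time sample by the current outline, inside the cleared wedge and short of where it closes.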